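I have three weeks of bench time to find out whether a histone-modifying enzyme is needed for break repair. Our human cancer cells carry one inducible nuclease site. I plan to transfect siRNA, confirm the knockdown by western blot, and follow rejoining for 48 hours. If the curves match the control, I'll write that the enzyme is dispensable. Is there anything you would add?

Add chromatin immunoprecipitation (ChIP) at the break. At an engineered break in human cancer cells, SIRT1 recruitment can be merely reduced or delayed despite a strong knockdown by western, so your enzyme's local depletion needs measuring too.

ChIP the enzyme and its histone mark before cutting and at every repair time point, normalizing to input. Accept matching curves, within assay sensitivity, when controls show clear recruitment and knockdown cells show none throughout. Otherwise, write "requirement unresolved" and try a knockout or degron first, repeating both ChIPs.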